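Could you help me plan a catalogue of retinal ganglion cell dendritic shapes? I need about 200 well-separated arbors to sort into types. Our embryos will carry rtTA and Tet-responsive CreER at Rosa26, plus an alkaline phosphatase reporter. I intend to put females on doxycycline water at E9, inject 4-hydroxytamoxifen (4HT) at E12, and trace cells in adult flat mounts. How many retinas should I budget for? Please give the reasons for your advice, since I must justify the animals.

Change the schedule before budgeting. In these mice, doxycycline begun after about E5 labels few or no ganglion cells, even with a large 4HT dose, so your E9 start would leave almost nothing to trace.

That outcome is known, but its cause is not. The Tet system might be epigenetically silenced unless activated early, or brief exposure might build up too little CreER.

Check plugs and begin doxycycline at E2–E4, testing 0.5–2 mg/mL in water. Keep the single intraperitoneal injection at E12. This can give 1–50 cells per retina, although the window is approximate, yield depends on dose, and some regimens give nothing.

First pilot starts at E0, E2–E4 and E9, with identical doses and injection day. Give each start doxycycline-only litters, since exposure from conception causes some recombination without 4HT.

Adopt a regimen with traceable cells and unlabeled controls. Divide 200 by the mean number of isolated arbors per labeled retina, then budget 1.5 times that many retinas, because about a third will be blank.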